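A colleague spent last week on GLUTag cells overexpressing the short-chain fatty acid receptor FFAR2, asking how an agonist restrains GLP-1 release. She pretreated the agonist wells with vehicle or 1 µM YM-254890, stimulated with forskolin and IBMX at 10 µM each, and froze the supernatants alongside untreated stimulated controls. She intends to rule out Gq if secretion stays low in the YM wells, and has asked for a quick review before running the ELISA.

Low secretion in those wells would not rule out Gq. YM reduces forskolin/IBMX-stimulated release in these cells independently of the added receptor, so complete reversal of FFAR2's action could still look like failure. Repeating at 100 nM would leave the same confound.

The essential revision is to stimulate with 300 nM PMA, a phorbol ester whose secretory effect withstands YM. She should collect unstimulated, PMA-only, and PMA-plus-agonist samples under vehicle and YM, from both overexpressing and control cells, using just enough YM for near-complete block of agonist-induced calcium flux.

Her first check is that the PMA-only values agree with and without inhibitor. She can then divide each agonist value by its matching PMA-only value, subtract one, and multiply by 100. If inhibition consistently lessens under YM across separate experiments, Gq is implicated.

Inhibition may be slight with PMA. Should it become undetectable, 50 mM KCl deserves a pilot, although it is less tested. If the effect appears only with her original stimulus, she will need genetic evidence before making a firm claim.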